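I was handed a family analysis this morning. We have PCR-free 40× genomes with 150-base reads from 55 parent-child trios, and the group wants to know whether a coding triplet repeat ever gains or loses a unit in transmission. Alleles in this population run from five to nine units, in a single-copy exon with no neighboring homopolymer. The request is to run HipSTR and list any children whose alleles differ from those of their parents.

Single-unit changes require both alleles to be right, so I should check that the reads can deliver that. I would distrust these genomes for longer normal alleles inside an Alu. There, few reads cross the tract with usable flanks, and a missed allele can pass for a homozygote. That job would need deep long-read amplicons from every family member.

My longest allele is only 27 bases, though, and its flanks are unique. Spanning reads per allele come to about half the depth, multiplied by the fraction of the read left after subtracting the repeat and both flanks. With 15-base flanks, that is 20 × (150 − 27 − 30)/150, or about 12. The shortest allele gets about 14. Support is adequate and nearly even, and an extra triplet would hardly alter it.

I'll run HipSTR jointly on the trios with the usual quality filters. For any apparent new mutation, I'll view the reads in all three people and confirm it as I would any de novo call. The existing data suit the job.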